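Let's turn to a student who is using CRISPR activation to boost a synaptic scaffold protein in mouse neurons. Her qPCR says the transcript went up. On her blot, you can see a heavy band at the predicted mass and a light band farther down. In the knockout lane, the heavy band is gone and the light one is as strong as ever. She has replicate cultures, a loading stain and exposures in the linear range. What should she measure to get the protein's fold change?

First, ask how many of these bands depend on her gene. When several do, you have to be careful, because extra transcription need not raise them all. Think of activating Cnr1 in mouse neurons and probing with the Immunogenes antibody. The weak band around 45 kDa can climb two- to fivefold while the strong one around 33 kDa barely moves. Measure the strong one, or add them together, and you can miss real upregulation with a knockout-validated antibody. Labs don't all see the same thing, so you would test that in your own samples.

Now look at her knockout lane. The light band is still there at full strength, which tells us that it comes from something else. She has just one band that depends on her gene, so there is no second target band for it to overshadow.

She should do the ordinary thing. She measures the heavy band, subtracts background, divides by the loading stain, and divides again by the control average. Then she reports that ratio and its spread across cultures.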